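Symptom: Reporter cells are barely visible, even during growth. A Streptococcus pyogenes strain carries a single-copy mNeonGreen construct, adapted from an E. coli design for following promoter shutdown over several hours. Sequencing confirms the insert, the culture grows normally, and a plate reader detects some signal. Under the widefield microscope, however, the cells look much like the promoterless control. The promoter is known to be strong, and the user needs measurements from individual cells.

Likely cause: Check the end of the coding region for an ssrA degradation tag ending in ASV. This common compromise can make the reporter almost invisible in S. pyogenes, even when bulk fluorescence is measurable. An untagged version at the same locus should be bright. If it is also dim, investigate expression and optics.

Remedy: Rebuild with the species' own full tag ending in LDD. Although often labeled non-degradable, it should give visible cells that lose about half their fluorescence within three hours once translation stops. Simply removing the tag restores brightness but obscures shutdown.

Verification: Support for this fix comes from one strain and promoter, so test yours. Grow cells in RPMI-based defined medium and compare them with promoterless cells at 100× and roughly 300 ms. Treat a susceptible exponential culture with 100 µg/mL spectinomycin, including a water control. After subtracting background, use k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. Repeat at growth arrest before interpreting bright cells as active.

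Limits: Expect gradual dimming over hours. LDD cannot distinguish shutdown events minutes apart.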